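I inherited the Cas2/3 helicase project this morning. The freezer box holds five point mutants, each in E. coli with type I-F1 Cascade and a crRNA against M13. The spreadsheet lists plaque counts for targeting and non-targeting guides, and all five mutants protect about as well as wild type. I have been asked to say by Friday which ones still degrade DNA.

Would these plates look different with no Cas2/3 at all? Possibly not, since this kind of Cascade can stop M13 simply by binding. I therefore can't claim even residual activity.

I'll make a Cascade-only strain and check its plaques. Then I'll transform it, wild type and the mutants with multicopy target and non-target plasmids, three independent times, and divide non-target by target colonies per microgram. Cascade will cause some interference there too, so each mutant gets credit only for what clearly exceeds that baseline. Until then, my report will say that degradation is untested.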